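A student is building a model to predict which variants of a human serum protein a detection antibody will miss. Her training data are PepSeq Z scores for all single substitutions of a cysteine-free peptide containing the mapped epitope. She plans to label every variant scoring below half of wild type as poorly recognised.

**1. Which labels are most likely to be systematically misleading?**

Cysteine labels are, because lone cysteines tend to lower PepSeq enrichment even far from the epitope, rather than adding avidity through dimers.

**2. Are other flanking variants neutral?**

Not necessarily. They can swing widely either way, without consistent amino acid trends.

**3. What should she do before training?**

She should calculate median(flanking cysteine Z / wild-type Z) to check this thinly documented penalty, measure the other flanking variants' spread, and mark losses explained by either as uncertain for the folded protein.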